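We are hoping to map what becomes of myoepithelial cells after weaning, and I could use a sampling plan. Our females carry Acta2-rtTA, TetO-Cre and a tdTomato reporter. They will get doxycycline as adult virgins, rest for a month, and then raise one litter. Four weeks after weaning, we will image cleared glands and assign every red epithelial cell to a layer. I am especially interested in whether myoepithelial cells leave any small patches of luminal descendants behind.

Make a second map from several triple-transgenic littermates that raise one litter without ever receiving doxycycline. Match the length of nursing and collect them four weeks after weaning too.

With K14-rtTA/TetO-Cre, small luminal clones appear by lactation in uninduced mice, although induced virgins look strictly basal. Pregnancy is suspected of letting that promoter fire, but you would need this comparison whatever the mechanism. Your Acta2 line may or may not have such background, and neither virgin glands nor another driver can settle that.

Image equivalent regions in both groups. Express luminal clones per amount of epithelium for each mouse, and note which lack red basal neighbors, a pattern that favors recombination in luminal cells. If there is background, you could begin by subtracting its mean from the induced mean, using mice as replicates.

Where the rates are alike, annotate the patches as consistent with leak. Put them on your map as myoepithelial descendants only if they clearly exceed background, the pulse labels no luminal cells, and an independent trace gives the same answer.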